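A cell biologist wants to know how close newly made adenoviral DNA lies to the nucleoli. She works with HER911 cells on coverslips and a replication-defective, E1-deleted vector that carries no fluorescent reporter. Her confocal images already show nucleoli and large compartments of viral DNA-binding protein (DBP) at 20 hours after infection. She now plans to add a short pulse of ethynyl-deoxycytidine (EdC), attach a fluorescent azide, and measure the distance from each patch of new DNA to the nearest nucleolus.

Images of new DNA arise when cellular kinases activate a nucleoside analog, a polymerase incorporates it, and a dye reacts with it. In HER911 and HEK293 cells, EdC does not usefully enter adenoviral DNA, even while that DNA replicates. Kinase selectivity is a possible but unproven reason. The planned images would show compartments near background, leaving no patches to measure.

The appropriate label is 5-vinyl-2′-deoxyuridine (VdU), detected with acridine orange–6-methyl-tetrazine (AO-6MT). This probe intercalates into DNA, which greatly speeds the reaction, so an ordinary tetrazine dye is no substitute.

Supply 50 µM VdU from 16 to 20 hours after infection. Treat the coverslips with 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10 minutes, and 0.5% Triton X-100 for 5 minutes. Immunostain DBP and nucleoli in red and far-red, then apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

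Measure distances only after confirming that the signal coincides with DBP and exceeds that of infected cells given the probe without VdU.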